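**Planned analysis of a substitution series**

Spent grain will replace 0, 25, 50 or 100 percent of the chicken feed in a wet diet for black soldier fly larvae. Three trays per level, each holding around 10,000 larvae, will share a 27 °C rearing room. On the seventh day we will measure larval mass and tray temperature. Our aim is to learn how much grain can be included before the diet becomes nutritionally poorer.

A quick regression of mass on grain share would call any decline nutritional, and similar final temperatures would seem to back it up. Yet grain heats days before chicken feed does. A core gap of over 20 °C can open by about the third day and close by the seventh. How the blends behave needs checking.

We will therefore probe the centre and edge of every tray each day from stocking, with a room reading, a sample weight and a note of larval position. Each inclusion level will get paired temperature and growth plots. If a tray has only its final reading, its earlier temperatures will be declared unknown.

We will not assume that heat explains a decline either. More grain brings more fibre, which might retain heat while separately limiting digestion, so the cause would remain open.

Should temperatures vary among levels no more than among replicate trays, the regression will be read as planned. Otherwise, we will report it as the overall response to grain and the tray conditions that come with it, and claim no nutritional threshold.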